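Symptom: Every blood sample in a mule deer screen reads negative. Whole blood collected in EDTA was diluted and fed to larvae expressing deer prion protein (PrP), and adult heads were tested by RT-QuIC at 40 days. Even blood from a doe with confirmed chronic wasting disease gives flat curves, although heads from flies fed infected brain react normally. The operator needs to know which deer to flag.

Likely cause: The readout does not suit the sample. Infected blood speeds climbing decline and death in these flies without detectable seeding, perhaps because its prions are scarce or propagate differently. Do not expect another fly passage to restore the signal.

Remedy: Set aside the negative calls and expose fresh larvae, including non-PrP flies with the same driver. Use the doe's blood as the positive control, alongside buffer and uninfected EDTA blood stored the same way. Follow three vials of 15 age-matched, mated females per condition. At successive ages, tap them down and score (N + top − bottom)/(2N), where N is all flies and top and bottom are zone counts after a fixed interval. Fit each vial's slope. Log deaths three times weekly for a log-rank comparison.

Decision: Flag deer whose blood significantly steepens decline relative to uninfected blood only in PrP flies. Reduced survival strengthens the call. Report no effect as not detected, and repeat if controls fail, climbing and survival disagree, or both genotypes are harmed. Field accuracy is unknown, so confirm flagged deer independently.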